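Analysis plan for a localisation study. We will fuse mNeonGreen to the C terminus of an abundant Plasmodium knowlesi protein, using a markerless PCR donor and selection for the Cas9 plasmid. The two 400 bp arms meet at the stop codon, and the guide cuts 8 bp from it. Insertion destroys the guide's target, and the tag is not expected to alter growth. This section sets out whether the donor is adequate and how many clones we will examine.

The donor will be used as designed. Arm length becomes a major concern when homology lies kilobases from the break, as in a large deletion, where moving from 400 to 800 bp can raise the edited fraction severalfold. Both of our arms begin within a few bases of the cut. In that position 400 bp performs nearly as well as longer arms, so rebuilding would gain little.

We provisionally expect about three quarters of surviving parasites to be tagged. Because guides and loci vary, we will determine the actual fraction, p, by counting fluorescent parasites after the culture recovers from selection. A bulk junction PCR will serve only as evidence that integration occurred.

The minimum screen will be ln(0.05)/ln(1 − p) clones, rounded up, giving a 95% chance of at least one positive. At p = 0.75 this is three, and we will take six to have reserves. A clone will be accepted for imaging if both junctions amplify and the unmodified allele is absent.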